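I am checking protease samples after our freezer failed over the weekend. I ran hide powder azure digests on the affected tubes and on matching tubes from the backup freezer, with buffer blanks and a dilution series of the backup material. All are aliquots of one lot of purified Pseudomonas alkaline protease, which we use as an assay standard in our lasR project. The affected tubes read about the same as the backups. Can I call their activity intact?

Hide powder responds to many proteases, so a normal signal from a mixture does not show that each one is retained. This matters when classifying lasR mutant filtrates, which need casein and elastin assays. Your tubes contain one purified enzyme, leaving nothing to mask its loss, so the hide comparison is appropriate.

Subtract the buffer blank, confirm that readings lie below the dilution curve's plateau, and convert them to relative activity. Divide each affected tube's activity by the backup mean. If the ratios are within your usual assay tolerance of one, call the activity intact.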